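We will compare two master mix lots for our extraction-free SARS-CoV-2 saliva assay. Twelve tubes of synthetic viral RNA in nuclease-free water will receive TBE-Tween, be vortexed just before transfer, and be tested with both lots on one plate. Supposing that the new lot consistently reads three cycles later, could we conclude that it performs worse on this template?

Review: Mixing immediately before an unpurified assay caught my eye, since anything carried along with a target can muffle its detection. Polymers and detergents accompanying peptides, for instance, can suppress their mass spectrometry signal.

In heated, buffered saliva, resuspension can cause late or negative results, probably through particulates. Hence the advice to wait five minutes and take supernatant, although some samples still fail with normal RNase P. Findings vary between laboratories, so those testing saliva should check locally.

But that effect needs salivary material, and your tubes contain only RNA, water and buffer. There is no sediment to raise. Vortex as planned, give both lots the same volume from each tube, and compare the paired Ct values. A consistent three-cycle delay would support your conclusion for this template.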